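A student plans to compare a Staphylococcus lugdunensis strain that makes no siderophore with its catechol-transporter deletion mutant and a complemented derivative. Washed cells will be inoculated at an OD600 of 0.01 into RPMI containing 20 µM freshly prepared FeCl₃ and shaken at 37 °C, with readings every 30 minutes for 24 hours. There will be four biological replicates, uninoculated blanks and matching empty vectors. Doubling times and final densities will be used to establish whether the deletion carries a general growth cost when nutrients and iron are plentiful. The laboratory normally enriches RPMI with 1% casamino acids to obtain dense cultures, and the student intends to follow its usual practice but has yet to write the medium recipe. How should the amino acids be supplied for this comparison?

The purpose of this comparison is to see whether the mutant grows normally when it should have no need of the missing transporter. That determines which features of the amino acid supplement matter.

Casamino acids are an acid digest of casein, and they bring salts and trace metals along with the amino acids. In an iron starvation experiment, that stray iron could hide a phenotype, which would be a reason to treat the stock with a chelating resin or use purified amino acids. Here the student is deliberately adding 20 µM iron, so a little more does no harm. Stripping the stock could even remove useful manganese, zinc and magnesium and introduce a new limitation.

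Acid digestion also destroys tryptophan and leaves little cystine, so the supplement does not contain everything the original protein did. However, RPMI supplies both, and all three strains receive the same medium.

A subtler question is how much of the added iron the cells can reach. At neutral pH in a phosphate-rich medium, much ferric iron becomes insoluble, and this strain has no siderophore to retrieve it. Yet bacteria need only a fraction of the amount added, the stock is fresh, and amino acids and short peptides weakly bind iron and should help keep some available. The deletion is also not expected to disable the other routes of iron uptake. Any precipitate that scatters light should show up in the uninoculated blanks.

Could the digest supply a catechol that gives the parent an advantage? It might, since its composition is undefined, so the useful question is when that would affect the result. If the student were withholding iron, or testing whether an added catechol supports growth, even a small unrecognised supply could let the parent grow while the mutant failed. A defined amino acid mixture would then be worth the trouble.

The deliberate addition of 20 µM fresh iron removes that dependence. All three strains should obtain enough by other routes, so access to a little catechol-bound iron is unlikely to determine either doubling time or final density. That is exactly the condition needed to look for a cost unrelated to iron scavenging. Washing limits carryover from the starter cultures, and the empty vectors and complemented strain address plasmid burden and unrelated mutations.

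The amino acids should therefore be supplied as ordinary, untreated casamino acids at 1% weight per volume, or 10 grams per litre of RPMI. The student can prepare one batch for all three strains and go ahead with the comparison.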